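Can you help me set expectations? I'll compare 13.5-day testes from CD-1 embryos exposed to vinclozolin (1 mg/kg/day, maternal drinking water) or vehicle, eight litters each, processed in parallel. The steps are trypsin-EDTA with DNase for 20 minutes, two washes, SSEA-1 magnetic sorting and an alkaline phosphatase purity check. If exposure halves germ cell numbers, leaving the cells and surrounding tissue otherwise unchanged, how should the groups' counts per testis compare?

Your final count is the starting number of germ cells multiplied by the fraction recovered, so what matters is whether that fraction differs between groups. Digestion, washing and sorting will all lose cells, but recovery would have to be about twice as good in exposed testes to hide a halving. With unchanged tissue and SSEA-1 expression, and parallel processing, that is implausible. Somatic cells make up much of each pellet, so wash losses should be similar, and embryonic testes are unlikely to saturate the beads or column.

Somatic carryover could matter a little, because a constant background forms a larger share of a smaller yield. As a rough illustration, 90 germ cells plus 10 contaminants in controls would become 45 plus 10, giving a ratio of 0.55. Your alkaline phosphatase check lets you correct for this.

You should expect exposed embryos to yield about half as many germ cells per testis as vehicle controls. Multiply each sorted count by its alkaline phosphatase-positive fraction and divide by the number of testes used. Both groups' absolute counts will underestimate the numbers in the intact testis, but their ratio should stay near 0.5.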